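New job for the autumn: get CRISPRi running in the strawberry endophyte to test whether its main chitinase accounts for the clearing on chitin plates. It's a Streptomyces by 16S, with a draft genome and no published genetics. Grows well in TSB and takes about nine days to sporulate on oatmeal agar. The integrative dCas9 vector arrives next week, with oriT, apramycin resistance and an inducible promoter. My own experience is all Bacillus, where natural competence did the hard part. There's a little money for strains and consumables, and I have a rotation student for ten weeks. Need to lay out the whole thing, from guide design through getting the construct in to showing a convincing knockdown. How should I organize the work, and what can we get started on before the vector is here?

Tackle DNA delivery first, since it's the biggest risk. You'll want conjugation from E. coli, so order ET12567/pUZ8002 and S17-1 now, with pSET152 and S. lividans as controls. ET12567 helps if your isolate restricts methylated DNA, but otherwise S17-1 may yield far more.

- Before the vector arrives, bank spores, test apramycin sensitivity and nalidixic acid tolerance, and check the genome for the attachment site and other chitinases. Time the clearing assay, checking that the inducer doesn't affect it and omitting glucose, which represses chitinases.
- Design three unique guides against the nontemplate strand early in the gene, plus a nontargeting control. Check for downstream genes that would also be silenced.
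- In weeks 1 to 3, have the student clone guides while you pilot matings with both donors. Start with 10⁸ spores, heated at 50 °C for ten minutes. Compare soy flour mannitol (MS), casein starch and oatmeal agars, each with 10 mM magnesium chloride, since an isolate can grow on one yet give no exconjugants there. Overlay after 16 to 20 hours, typically to 50 micrograms/ml apramycin and 25 of nalidixic acid. Keep plates at least ten days, and restreak shiny, nonsporulating colonies on selective agar without added magnesium, as they may be exconjugants.
- In weeks 4 to 7, introduce the guides, then purify and verify three clones each.
- In weeks 8 to 10, measure halos, growth, supernatant activity and transcript by RT-qPCR, with and without inducer.

Two guides reducing both transcript and clearing without slowing growth would be convincing. Strong knockdown with unchanged halos suggests other chitinases contribute, which a deletion would test. If pilots fail, try TSB-grown mycelium, more magnesium or another integrase.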